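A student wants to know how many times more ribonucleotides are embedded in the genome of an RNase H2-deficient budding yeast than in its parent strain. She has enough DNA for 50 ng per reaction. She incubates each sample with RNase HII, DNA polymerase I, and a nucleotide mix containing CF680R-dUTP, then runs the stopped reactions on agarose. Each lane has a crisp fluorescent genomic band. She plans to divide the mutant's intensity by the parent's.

That quick division would probably understate the difference between the strains, while both intensities would overstate incorporation.

Question 1. Why can a crisp band mislead her?

Answer. Free nucleotide runs far ahead, but fluorescent impurities in the stock can travel with genomic DNA. Each band then contains true signal S plus background B. If B happened to equal the parent's true signal, a ninefold difference would appear as (9 + 1)/(1 + 1), or fivefold. A dye standard curve cannot tell the two sources apart. Her existing intensities give only upper bounds on incorporation.

Question 2. How should she repeat the experiment?

Answer. Above all, she should pass every stopped reaction through a P30 gel-filtration spin column before loading, so that small molecules stay in the resin. CF680R-dUTP remains appropriate below 100 ng, whereas the dimmer Atto680-dUTP suits 100–500 ng.

She should digest and label in one tube, alongside matched reactions without RNase HII. She also needs no-DNA and no-polymerase controls with the full amount of dye. Because the size of the background is not established, she should run these with and without cleanup for every dye batch. The first reveals comigrating impurities, and the second also detects material sticking to DNA. Unless both are nearly blank after the column, she should purify again. Cleanup is optional only when unpurified controls are negligible beside her weakest sample.

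Question 3. How does she reach a reportable number?

Answer. She measures DNA after cleanup, since recovery varies, and uses an in-gel dye calibration:

Dye per µg = (sample intensity − no-polymerase intensity) / (calibration slope × µg DNA in the band).

She subtracts each strain's value without RNase HII to exclude preexisting nicks, then takes the ratio. Mixing mutant and parent DNA in several proportions at constant total mass checks linearity. One nick can receive several labels, so her result stays relative unless she calibrates with DNA of known nick density.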